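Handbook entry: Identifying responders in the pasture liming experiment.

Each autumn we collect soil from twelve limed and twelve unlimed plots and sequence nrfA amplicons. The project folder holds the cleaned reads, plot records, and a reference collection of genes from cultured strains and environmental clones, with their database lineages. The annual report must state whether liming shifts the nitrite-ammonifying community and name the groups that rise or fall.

The marker is nrfA, whose eighteen or more clades conflict with organismal taxonomy. Database lineages split classifier votes among unrelated taxa and can strand many OTUs at Bacteria.

1. Assign every reference copy to a published clade on a protein tree, or mark it unassigned. Host names are unreliable because one taxon can carry several clades.
2. Retain clones within clades and fill missing ranks with placeholders, because cultured relatives may be distant.
3. Prefix all ranks through genus, beginning `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;`. This is the decisive step, since it pools support within clades and separates them in summaries.
4. Cluster with OptiClust at 97%. Greedy clustering can bury liming responses inside large OTUs, and tightening its threshold may only multiply OTUs.
5. Classify representatives at a provisional bootstrap cutoff of 50. Tune it on held-out references, because improved accuracy is not established.
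6. Test the full table by PERMANOVA over about ten rarefactions, since less abundant OTUs may carry the difference.
7. Report responders by clade and deepest supported taxon, confirming important ones on the tree to catch misassignments.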